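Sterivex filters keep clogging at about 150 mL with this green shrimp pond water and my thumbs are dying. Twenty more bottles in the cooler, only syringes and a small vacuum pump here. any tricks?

Stop forcing them. In water that green, 150 mL usually holds plenty of biomass for 16S or metagenomics, so I'd filter 100 to 150 mL per bottle, stop when the flow slows to drips, and record the volume.

To save your thumbs and some time:

1. Let the pump do the work. Connect the Sterivex outlet by tubing to a side-arm flask or vacuum-rated bottle, with a trap before the pump. Fit a syringe barrel without its plunger to the inlet as a funnel, and keep the vacuum around 20 to 30 kPa below atmospheric (6 to 9 inHg), since pulling harder packs the algae down and can burst cells.
2. If the tubing won't seal, put a 50 or 60 mL syringe in a caulking gun, if the farm has one, and squeeze slowly. Otherwise use a 10 or 20 mL syringe, which needs much less force.
3. If you need more volume, say for a rare pathogen, run two cartridges per bottle and pool the extracts.
4. If you're short of cartridges and need more through each, prefilter. Clean 20 to 50 µm mesh removes flocs and large algae, but tiny cells need a 3 to 5 µm membrane. Either also removes attached bacteria, including some Vibrio, so treat every sample alike and freeze the prefilters. I wouldn't switch partway through a set you want to compare.

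Keep the waiting bottles dark and on ice, invert each before pouring, and aim to finish today. Mix up the order of ponds so holding time doesn't track your comparison. Use a fresh syringe per sample, and run one clean water blank through the setup.

When each cartridge is done, push air through to clear the water, cap both ends and freeze it, or add your preservative and keep it cold. If you can't finish, refrigerate the remaining bottles overnight and note the delay, as freezing unfiltered water bursts cells.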